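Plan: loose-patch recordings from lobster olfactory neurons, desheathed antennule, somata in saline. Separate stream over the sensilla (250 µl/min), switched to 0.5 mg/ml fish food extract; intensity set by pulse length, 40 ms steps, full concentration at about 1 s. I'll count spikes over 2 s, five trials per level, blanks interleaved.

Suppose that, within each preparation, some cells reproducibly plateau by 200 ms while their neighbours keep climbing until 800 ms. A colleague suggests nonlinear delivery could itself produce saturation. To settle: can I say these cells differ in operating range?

Nonlinear delivery could certainly flatten a response curve, because once the concentration at the sensilla stops rising, longer pulses add only duration. However, a shared delivery ceiling would affect all cells at about the same pulse length. Here, full concentration takes about 1 s, and neighbouring cells keep climbing until 800 ms, so the effective stimulus is still growing well after the early cells plateau. A common nonlinearity can distort the horizontal axis, but cannot by itself create that difference.

Unequal access to the stream is a second possibility. To explain the result, local exposure would have to level off roughly four times sooner for some cells than for their neighbours. That is conceivable across distant parts of the tuft, but unlikely for adjacent somata, whose dendrites run in the same or nearby aesthetascs, especially when the pattern recurs across preparations.

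The remaining issue is that longer pulses increase both concentration and exposure time. An early plateau could therefore reflect rapid adaptation as well as saturation of transduction. Either is a property of the cell that limits the range of pulses its spike count can distinguish, so this affects the mechanism assigned to the difference rather than its existence.

Yes, these cells can be said to differ in operating range for this extract and pulse protocol, with the still-climbing neighbours serving as the internal control against delivery saturation. The ranges should be reported in pulse duration, about 200 versus 800 ms. A claim about concentration sensitivity specifically would need a dilution series at fixed duration.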